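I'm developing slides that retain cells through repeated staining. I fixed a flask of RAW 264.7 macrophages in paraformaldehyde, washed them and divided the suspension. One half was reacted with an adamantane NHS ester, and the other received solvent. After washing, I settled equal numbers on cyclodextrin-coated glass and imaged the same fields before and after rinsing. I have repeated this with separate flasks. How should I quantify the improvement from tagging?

Compare the tagged and solvent-treated cells directly. That comparison becomes misleading when living macrophages are cultured with an adamantane sugar, because the tag can activate them and increase adhesion even without cyclodextrin. Your cells were fixed before they met adamantane. They cannot make more CD11b or rebuild their actin, so you have no need for activation markers or cultures treated with free tag and plain sugar.

For each field, divide the count after rinsing by the count before rinsing. Average the fields within each slide, then subtract the solvent-treated fraction from the tagged fraction for each flask. Report the mean paired difference with a confidence interval, treating flasks as the independent replicates.

Pay most attention to the rinse, since uneven force readily changes retention. Keep its volume, speed and duration constant, and match the settling times. If you also want to attribute the gain specifically to the cyclodextrin cavity, include the usual specificity check of slides preblocked with amantadine. Your existing images are enough to measure how much tagging helps.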